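A selection rule modelled on typical examples fails systematically on real examples that are atypical.

In functional MRI, software keeps only sufficiently bright parts of the image, since brain is normally bright. Simultaneous EEG recording can dim a patch of cortex, probably through its cables. That patch is dropped, and activity on both sides of the brain may appear one-sided.

In single-nucleus sequencing, abundant mitochondrial RNA normally signals a poor preparation. In a partly dying tumour it can reflect the tissue itself, so the standard filter undercounts cancer cells. In neither case does anyone examine what was rejected.

Exercise.

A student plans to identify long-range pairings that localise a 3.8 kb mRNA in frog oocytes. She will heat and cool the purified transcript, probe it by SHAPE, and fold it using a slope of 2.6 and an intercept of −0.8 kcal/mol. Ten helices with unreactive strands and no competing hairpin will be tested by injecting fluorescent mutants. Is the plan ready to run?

Solution. The shortlist admits only textbook helices, so any working helix of another sort is excluded before it can prove itself. Reactivity corresponds to dimness or mitochondrial content, and the folding penalty to the filter. With these settings, pairing is penalised above a reactivity of about 0.36.

SHAPE restraints describe the dominant refolded conformation. Functional pairings can be absent from it, probably because they need proteins or form only briefly. She risks undercounting them and concluding that localisation relies solely on stable helices. How often this happens is unknown, but suboptimal sampling and small parameter shifts are not dependable cures.

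She should first add a fold without SHAPE, leaving pairing distance unrestricted in both runs. She should then reserve tests for shared, SHAPE-only and thermodynamics-only helices, perhaps four, three and three, ranked by probability within each group. Reactive strands and competing hairpins must not count against the last group. A pairing is supported when its compensatory double mutant localises clearly better than either single and than their product, all expressed as fractions of wild type.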